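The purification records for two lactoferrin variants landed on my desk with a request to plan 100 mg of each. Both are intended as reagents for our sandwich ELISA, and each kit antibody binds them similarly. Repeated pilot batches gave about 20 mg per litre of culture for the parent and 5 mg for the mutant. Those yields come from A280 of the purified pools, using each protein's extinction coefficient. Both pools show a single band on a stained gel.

A fourfold gap between close relatives makes me look at how it was measured before I order medium. Had both been read by sandwich ELISA against the parent, the gap could reflect unequal detection after capture. Similar binding by the individual antibodies would not settle that, and I would want a standard for each variant.

But these yields came from absorbance of purified protein, with the appropriate extinction coefficients and clean gels. No antibody contributed to either number. The ELISA is merely where the material will be used later. I can take the difference in recovered yield as real and plan directly from it.

Culture volume is required mass divided by purified yield per litre. That gives 100 / 20 = 5 litres for the parent and 100 / 5 = 20 litres for the mutant. Purification losses are already included. Allowing an extra fifth for batch variation, I will book 6 and 24 litres, keep the pilot process and check that our column can handle the load.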